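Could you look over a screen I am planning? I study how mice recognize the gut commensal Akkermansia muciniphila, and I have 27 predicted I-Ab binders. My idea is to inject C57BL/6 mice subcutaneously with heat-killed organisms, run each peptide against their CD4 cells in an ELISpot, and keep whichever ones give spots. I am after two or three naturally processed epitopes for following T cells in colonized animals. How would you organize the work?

I would put the peptides in the syringe and use the killed organisms in the plate. In mice given Porphyromonas gingivalis under the skin, peptide recall can overlook a real epitope. That comes from a single I-Ab epitope and lacks a priming control. Whether Akkermansia behaves alike is unsettled, so the blanks from your design would have to stay unresolved. This plan gives you more interpretable answers.

1. Make three pools of nine. Immunize a group subcutaneously with each, using 100 µg of every peptide plus 25 µg LPS in incomplete Freund's adjuvant. A fourth group gets only adjuvant. This is the important change, because rare T cells now expand without depending on how well whole bacteria prime them.
2. Harvest spleens and draining nodes on day 12 and purify CD4 cells. Each 200 µl well takes 5 × 10^5 of them and 3 × 10^5 irradiated (2000 rads) naive splenocytes.
3. Set up four separate conditions: subpools of three peptides at 25 µg/ml each, killed Akkermansia at 1 × 10^8 CFU equivalents, medium alone, and ConA at 2.5 µg/ml.
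4. At 46 hours, develop for IFN-γ and IL-17A, and compare with the medium wells and adjuvant-only mice.
5. Look for groups that answer both a subpool and the bacteria. Free peptide can bind class II without processing, so cells can respond vigorously to it while ignoring the organism. The bacterial wells tell you whether presenting cells actually cut the epitope out of its protein.
6. Immunize fresh mice with each qualifying subpool, then recall with its individual peptides and with bacteria.
7. Make tetramers for the peptides that pass both tests. Some may not stain, so confirm each by enrichment at 25 nM in colonized and sham animals.

Start with all 27 candidates in the three peptide pools, and save your heat-killed stock for day 12.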